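Can an amount reveal a rate? Cells assayed for uridine uptake can contain more uridine when their background transporters are blocked more completely, possibly because it cannot escape. The higher reading need not mean faster entry.

Conversely, a drug that stimulates cellular recycling can lower the recycling marker LC3, because the process destroys the marker as well as making it. In neither case does the quantity present tell how fast it arrives.

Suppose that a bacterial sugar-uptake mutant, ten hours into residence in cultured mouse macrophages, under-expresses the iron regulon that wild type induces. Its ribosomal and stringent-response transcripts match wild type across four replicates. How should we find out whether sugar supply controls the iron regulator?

Normal housekeeping transcripts, like uridine or LC3, are amounts that invite a conclusion about activity. Being proportions, they can stay level even when synthesis collapses. A quiescent mutant would miss every induction and appear specifically repressed. Blocking removal, which clarifies LC3, would not address this.

First ask whether the mutant can induce anything. Equip both strains with an anhydrotetracycline-inducible fluorescent reporter, verified in culture. Give separate macrophage wells 300 ng/mL or vehicle for two hours, starting at one or ten hours. Score responders among all independently labelled bacteria, and measure viable counts. An early response that disappears in living mutants, but persists in wild type, indicates quiescence. A preserved late response justifies studying the regulator.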